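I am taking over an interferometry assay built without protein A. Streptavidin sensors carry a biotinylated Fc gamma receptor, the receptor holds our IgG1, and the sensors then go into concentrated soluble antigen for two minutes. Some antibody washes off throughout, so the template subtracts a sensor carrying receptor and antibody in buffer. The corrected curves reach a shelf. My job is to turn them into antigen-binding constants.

The template assumes that antibody leaves the receptor equally fast with or without antigen. Some antibodies leave faster as complexes, and the buffer sensor cannot register that. My shelf could be incoming antigen balanced by outgoing antibody. Dividing by the reference's remaining fraction would rest on the same assumption. Evidence for this on Fc receptors is thin and the mechanism is unproven, so I will check our pair directly.

First, I will load antibody equally on three receptor sensors and assign them to our top antigen concentration, an unrelated protein, and buffer. Another sensor will present an unrelated antibody to the antigen.

Second, I will keep recording well beyond the shelf. Five to ten minutes can be enough on Fc receptors, whereas protein A can require two hours.

Third, I will overlay the raw curves. A faster fall than the reference, confined to our antibody with its antigen, points to induced release. Dipping under the reference is persuasive, but release can occur without it.

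Fourth, if I see release, I will move the measurement to antibody fixed covalently on amine-reactive sensors. This is the real remedy, since shorter, more dilute exposures only reduce the error and may miss equilibrium. Without release, ordinary subtraction is reasonable, although any long capture run still needs its shapes and constants confirmed covalently.

Should I have to model affected data, I can approximate the subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t).

C is antigen concentration, Rm is the amplitude without loss, L is the antibody loading signal, kloss is the complex's release rate, and D is the reference's decline. I would fix koff from covalent data. Because starting values influence this fit, I would use it only for comparisons.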